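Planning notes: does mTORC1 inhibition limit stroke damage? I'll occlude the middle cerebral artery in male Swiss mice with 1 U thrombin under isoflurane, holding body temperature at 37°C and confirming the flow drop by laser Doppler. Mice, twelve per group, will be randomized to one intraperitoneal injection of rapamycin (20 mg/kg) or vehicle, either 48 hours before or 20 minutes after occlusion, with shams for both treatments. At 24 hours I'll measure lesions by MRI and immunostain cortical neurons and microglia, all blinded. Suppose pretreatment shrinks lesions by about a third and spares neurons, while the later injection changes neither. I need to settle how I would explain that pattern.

Let's draw the two timelines. With pretreatment, rapamycin has two days to reach the brain, lower protein synthesis, promote autophagy and alter microglial responsiveness. With the later injection, it must be absorbed and enter poorly perfused cortex while neurons are already dying. Energy failure also suppresses mTORC1 in those neurons, leaving the drug less to add.

Could we be crediting mTORC1 with an effect on mTORC2? Rapamycin inhibits mTORC1 directly, whereas it affects mTORC2 by gradually sequestering free mTOR, which generally takes sustained exposure. Our dose is high and 48 hours is long enough to consider that, but we give it only once, and brain penetration is limited. To change our explanation, mTORC2 loss would have to be substantial and protective. Since mTORC2 supports Akt survival signalling, losing it should, if anything, enlarge the lesion. That makes it an unlikely source of the benefit.

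We should also ask whether pretreated mice simply get a milder insult, because thrombin clots can lyse spontaneously and rapamycin can affect platelets and vessels. Removing a third of the lesion would take an appreciable difference in the depth or duration of ischaemia. We are driving clotting with a strong local stimulus and recording the flow drop, so I wouldn't make this the leading explanation, though we should compare the Doppler traces for depth and early recovery.

So we would explain the pattern as mTORC1 inhibition before the stroke making the tissue more tolerant, with the later dose arriving too late to establish that state. Reduced phospho-S6 with preserved Akt Ser473 phosphorylation in treated sham cortex would support the attribution. Autophagy, lower energy demand and restrained microglia remain candidate mechanisms, since quieter microglia could also follow from a smaller lesion. We can claim prophylactic protection at 24 hours, and no detected benefit from this post-occlusion regimen.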